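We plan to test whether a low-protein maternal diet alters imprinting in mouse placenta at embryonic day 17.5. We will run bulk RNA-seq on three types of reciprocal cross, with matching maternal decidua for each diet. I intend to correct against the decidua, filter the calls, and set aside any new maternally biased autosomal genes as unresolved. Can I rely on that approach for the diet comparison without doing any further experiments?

Yes. In late mouse placenta, the correction largely removes contamination bias across the transcriptome, and setting those genes aside keeps the doubtful survivors out of your comparison. You may lose some real imprinted genes, but you need another experiment on an unresolved gene only if you want to make a claim about it.

Keep both halves of the plan. Maternal cells mimic imprinting in both cross directions, and strong bias survives correction in some genes expressed by maternal cells near invasive trophoblast. Those cells are the likely source, although some of the genes could be imprinted in the trophoblast itself.

1. Analyse X-linked genes separately, since the placenta silences the paternal X.
2. Within each diet and cross type, take one strain's allele fraction when maternally inherited minus its fraction when paternally inherited. This runs from −1 for paternal to 1 for maternal expression.
3. Subtract c × r. Estimate the contaminating fraction c from genes expected to have 1:1 allelic expression, and use the gene's genotype-matched maternal-to-fetal expression ratio for r.
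4. Require an absolute bias of at least 0.4 with Bonferroni-adjusted P < 0.01 in at least two of your three cross types, and exclude genes with r above 3. Novel maternal calls must also lack blood enrichment and exceed 0.7 at your highest contamination estimate. Doubtful genes still get through.
5. Compare the parental split of your novel autosomal calls with the even split of validated genes, and look up each novel maternal gene in a stage-matched spatial or single-cell atlas. Balanced calls that are absent from maternal cells can go to ordinary validation. If calls are nearly all maternal or appear in maternal interface cells, they stay unresolved.
6. If one becomes central to your conclusions, try measuring it in purified trophoblast or after embryo transfer to a genetically distinguishable host. Accept it only if fetal transcripts retain the bias.

Go ahead with the diet comparison, and put the unresolved genes in their own table.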